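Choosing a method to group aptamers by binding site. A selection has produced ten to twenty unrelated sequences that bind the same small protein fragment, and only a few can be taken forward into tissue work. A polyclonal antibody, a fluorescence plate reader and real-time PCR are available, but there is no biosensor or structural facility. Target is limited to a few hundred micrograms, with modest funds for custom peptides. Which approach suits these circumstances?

Use pairwise competition between the aptamers on a plate, which groups them directly and should need under 100 µg of target.

1. Immobilise about 50 to 100 ng per well, preferably through a tag.
2. Titrate each biotinylated aptamer, detecting with streptavidin-HRP and a fluorogenic substrate.
3. Test each at half-maximal binding against a 50-fold excess of unlabelled competitors, including self and scrambled controls. Start with the strongest three, then cross-test whatever remains ungrouped.
4. Group those that block each other both ways and advance the best from each group.

Sequence-specific qPCR can replace labelling if funds are tight. Blocking can reflect neighbouring sites, so a small fragment may yield only one group. Skip polyclonal competition, which resolves sites poorly. The antibody may also leave a good aptamer's site uncovered, so check tissue specificity by competition with soluble fragment instead. Save peptides for the finalists, since they miss folded epitopes.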